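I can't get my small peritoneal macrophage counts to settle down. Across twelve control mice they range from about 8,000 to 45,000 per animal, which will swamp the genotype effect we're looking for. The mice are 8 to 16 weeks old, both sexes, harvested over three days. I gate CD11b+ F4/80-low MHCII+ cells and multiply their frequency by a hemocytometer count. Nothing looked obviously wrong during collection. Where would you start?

Start by plotting your existing counts by sex, age and harvest day. Sex and age both affect this population and could explain much of the spread.

Then plot frequency and total cell count separately. Steady frequencies with variable totals point to recovery or counting. Lavage with 5 ml of cold PBS containing 2 mM EDTA, correct for recovered volume, and use counting beads. If frequencies vary, check the gate, which also admits DCs and B1 cells. Exclude CD19+, Siglec-F+ and Ly6G+ cells, and add CD115 and CD226, keeping samples on ice. If the gate still looks mixed, split its CD115+ CD11c+ cells by intracellular RELMα, since in untreated mice the negative ones are probably DCs.

For the experiment, use littermates of one sex within a two-week age window, with both genotypes harvested each day. Some spread will remain, so analyze log counts and use their variance to set group sizes.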